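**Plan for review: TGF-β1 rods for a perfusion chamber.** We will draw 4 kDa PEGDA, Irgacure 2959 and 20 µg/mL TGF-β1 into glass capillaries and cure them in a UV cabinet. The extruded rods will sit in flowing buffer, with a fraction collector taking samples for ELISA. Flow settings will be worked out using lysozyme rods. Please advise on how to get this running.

**Review.** Move a small TGF-β1 run to the front of the schedule. A capillary changes the shape of the gel, but you are still curing dilute cytokine into a formulation that gives under 2% detectable release into PBS. Perfusion will dilute that small output further. Lysozyme can check the plumbing, but its release at high concentration does not forecast cytokine recovery.

Test a few rods at 20 µg/mL, reading activity as well as ELISA signal. Put cytokine solutions with and without initiator through the cabinet, and keep a matching pair dark. Light and initiator together abolish TGF-β1's ELISA signal even with albumin present, probably through radical damage, so see whether your exposure does likewise. An intact signal would leave tethering or trapping open. Also pump a dilute standard through the tubing and collector, then store it like a sample, to measure handling loss.

Should the cure or gel be implicated, try soaking washed, cytokine-free rods in TGF-β1. That route needs its own check with this protein. Perfuse both types with the same medium, and scale up only one that delivers enough active cytokine.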